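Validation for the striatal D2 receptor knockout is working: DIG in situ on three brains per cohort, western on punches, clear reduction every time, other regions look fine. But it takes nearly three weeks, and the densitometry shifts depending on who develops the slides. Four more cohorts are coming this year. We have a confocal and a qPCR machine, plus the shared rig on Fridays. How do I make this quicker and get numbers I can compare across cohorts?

Make RT-qPCR on punches your routine measure, which takes about two days and removes the subjective development step.

1. Punch striatum and a comparison region from four to six mice per genotype, freezing the other hemisphere.
2. Put one primer in the deleted Drd2 exon, confirm 90 to 110% efficiency, and run triplicates with no-RT controls.
3. Normalize to two stable references, such as Hprt and Ppia, and report percent of littermate controls. Adding Adora2a helps flag inconsistent punches.
4. Run aliquots of one pooled control cDNA on every plate, making enough now for all four cohorts.

Run one cohort alongside your current assays to link the datasets. After that, keep westerns for occasional protein confirmation, and use RNAscope at fixed confocal settings when you need anatomy. If your Cre has been active outside striatum, count Drd2-positive cells there once against controls with a deleted-exon probe, since normal-looking DIG staining may hide deletion in many cells.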